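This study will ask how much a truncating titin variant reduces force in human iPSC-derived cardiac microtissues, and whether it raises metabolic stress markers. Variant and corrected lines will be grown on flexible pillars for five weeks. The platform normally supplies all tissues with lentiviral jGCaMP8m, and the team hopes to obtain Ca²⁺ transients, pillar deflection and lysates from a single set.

Rationale. About a month of lentiviral GCaMP6f increases force and lowers several stress markers in PLN p.Arg14del tissues of one genetic background, probably through Ca²⁺ buffering. Universal labelling understates that disease. Our mutation and sensor differ, so we will check for masking before relying on labelled tissues.

Allocation. Each differentiation of each line will be divided into untransduced, sensor and dose-matched empty-virus arms. We will begin with eight tissues per arm per batch, adjust for variability, and repeat across independent batches.

Acquisition. All forces will come from pillar deflection on one instrument, at the same age, pacing rate and external Ca²⁺, so that recording conditions cannot pass for a sensor effect.

Primary outcome. For each arm, R will be mean variant force divided by mean corrected force. The reported deficit will be 1 − R in untransduced tissues, which will also supply the stress lysates.

Sensor effect. We will first inspect absolute forces in all six groups, because a ratio can rise through stronger variants or weaker controls. We will then calculate I = R(sensor) / R(empty virus), with values above one indicating masking. Log force will be modelled on batch, genotype, virus arm and the genotype-by-virus interaction. Exponentiating the confidence limits of the sensor-versus-empty interaction will give the interval for I.

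Calcium. Transients, including time to 80% decay, will be reported as conditional on sensor expression. Sensor-free monolayers briefly loaded with Fura-2 will provide a cross-check, although that dye also buffers Ca²⁺ and may be no less biased.

Decision. We choose 0.90 to 1.10 in advance as the range of fold changes too small to matter here. Labelled tissues may supply later force measurements only if empty virus leaves R essentially unchanged and the entire interval for I lies within that range. A nonsignificant interaction alone will not suffice. Until both conditions are met, force will come from untransduced tissues.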